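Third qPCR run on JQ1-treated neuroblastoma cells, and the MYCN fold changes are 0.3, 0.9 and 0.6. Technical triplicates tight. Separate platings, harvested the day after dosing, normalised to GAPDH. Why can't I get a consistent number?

The likeliest cause is variation between platings, especially in density and growth state, which affect both MYCN and its response to JQ1. Tight triplicates only show that your qPCR pipetting is good. Seed a counted number at similar passage, dose at about 40 to 50% confluence, and keep controls subconfluent until harvest.

GAPDH is the next suspect, because it can fall when MYCN drops and growth slows, masking the effect. Your whole spread is only about 1.6 cycles, so modest drift matters. Use the geometric mean of two or three references, such as TBP, PPIA and B2M, after checking that they hold steady with JQ1.

Timing and dosing could also contribute. By the next day you are measuring direct repression plus secondary effects, so fix the harvest time and dilute JQ1 fresh from single-use aliquots.

Look at your raw Cts first. Assuming equal RNA input, GAPDH shifting with treatment points to normalisation, while MYCN varying between DMSO controls points to the cultures. Rerunning all three cDNA sets on one plate with extra references should separate these.

Next time, try 0.5 to 1 µM JQ1 with matched DMSO at exactly 6 and 24 hours. If it still scatters, test for mycoplasma and check MYCN protein. All three runs do point downwards, so add a couple of replicates and do the statistics on ΔCt values, paired by experiment.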